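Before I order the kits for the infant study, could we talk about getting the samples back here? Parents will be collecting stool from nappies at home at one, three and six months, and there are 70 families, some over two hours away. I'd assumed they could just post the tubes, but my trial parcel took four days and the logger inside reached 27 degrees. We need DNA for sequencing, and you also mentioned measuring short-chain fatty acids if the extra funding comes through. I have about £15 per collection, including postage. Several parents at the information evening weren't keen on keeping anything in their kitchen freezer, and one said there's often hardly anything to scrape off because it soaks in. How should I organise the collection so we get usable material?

I'd post stool in a stabiliser, since four warm days would distort both measurements.

- For DNA, use OMNIgene GUT or DNA/RNA Shield tubes, which need no freezing. Get bulk quotes including prepaid, compliant packaging, as £15 is tight.
- Fatty acids need their own tube, such as OMNImet GUT or 95% ethanol, collected from the start and banked at -80. Check postal rules for ethanol. If that's unaffordable, collect chilled samples the same day from nearby families.
- Supply nappy liners and a spatula, ask for a pea-sized amount free of nappy cream, and allow a week to try. Include a swab with its own stabiliser tube as a DNA fallback.

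Before ordering everything, pilot with five families, posting early in the week, and include an unused liner as a blank.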